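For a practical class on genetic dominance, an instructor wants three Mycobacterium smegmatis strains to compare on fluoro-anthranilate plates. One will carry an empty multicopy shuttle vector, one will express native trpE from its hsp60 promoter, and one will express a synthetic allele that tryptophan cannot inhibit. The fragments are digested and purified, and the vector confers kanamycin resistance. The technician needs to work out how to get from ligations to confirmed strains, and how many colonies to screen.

Routine practice is to screen DH5α colonies first, but this assumes that cells with the right plasmid survive. Let f be the fraction of transforming molecules that are correct, and s their relative chance of producing a colony. The correct fraction among colonies is then p = fs / (fs + 1 − f).

Because E. coli expresses genes from hsp60, uninhibited TrpE may push s toward zero, even on rich agar and without its partner subunit. The average number of picks needed, 1/p, then grows without limit. Success with native trpE says nothing about s for the variant.

The remedy is to change s by changing hosts. Desalt the variant ligation, electroporate it directly into M. smegmatis, and plate all recovered cells on 25 µg/mL kanamycin. Raise f by dephosphorylating the vector beforehand, and judge screening effort from a vector-only plate. Verify within that host, using junction PCR followed by digestion and sequencing of promoter-plus-insert amplicons.

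Evidence for a low s is only qualitative, and M. smegmatis is an extrapolation from BCG. Parallel DH5α transformations of both ligations offer a check.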